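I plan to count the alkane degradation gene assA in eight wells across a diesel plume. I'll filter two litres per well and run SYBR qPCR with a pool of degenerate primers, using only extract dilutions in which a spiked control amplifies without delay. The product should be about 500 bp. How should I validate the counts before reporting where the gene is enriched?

Inhibition is the usual worry with groundwater, but your spiked control covers that. I'd look harder at using a permissive method on a complex mixture and totalling whatever comes out. Unrelated molecules of similar size then get credited to the one you expect. In cells infected with the virus LCMV, counting antiviral small RNAs by length also sweeps in fragments that probably come from messenger RNA ends.

Your primers can amplify unrelated genes, and SYBR counts them all, so a well could look enriched when it isn't. You can get the right band and a matching Sanger read even when most distinct sequences in the product can't be identified as assA, because individually rare sequences vanish in the trace.

Treat the counts as potentially inflated, even though you will miss some variants. Add uncontaminated wells from the site, and deep-sequence products from high, low and background samples. Cluster the reads at about 97% identity and search a general nucleotide database. As a sensitivity check, multiply each count by its fraction of target reads. If that fraction is low, or the excess over background disappears, redesign the primers around confirmed local sequences.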